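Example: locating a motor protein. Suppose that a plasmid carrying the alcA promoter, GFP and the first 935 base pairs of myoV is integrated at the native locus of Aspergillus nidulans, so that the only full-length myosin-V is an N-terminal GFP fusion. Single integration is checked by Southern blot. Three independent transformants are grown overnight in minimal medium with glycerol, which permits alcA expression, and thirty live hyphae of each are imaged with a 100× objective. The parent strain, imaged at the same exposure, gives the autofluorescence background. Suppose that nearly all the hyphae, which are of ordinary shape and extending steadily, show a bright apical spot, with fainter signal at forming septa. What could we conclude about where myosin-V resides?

Let's follow the signal from the gene to the image. A single crossover gives us full-length myoV fused to GFP under alcA, and leaves a short piece under the native promoter. That piece could encode roughly 300 residues at most, an incomplete motor with no tail or GFP, so it can neither glow nor plausibly compete for cargo. The Southern blot and three independent transformants make a stray insertion an unlikely source of the pattern.

Next the fusion has to fold and work. Could GFP beside the motor domain disable it, leaving us mapping a dead protein? Here we have a built-in test, because this is the only full-length myosin-V. Hyphae lacking its function grow slowly and are abnormally wide or misshapen, whereas ours have ordinary shape and extend steadily. A modest change in motor speed could escape us, but a defect large enough to relocate most of the protein should show in growth.

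Then the protein spreads through the cell. Because alcA sets its abundance, could we be seeing surplus protein or its breakdown products? Glycerol allows moderate expression without strong induction. Cleaved GFP would give a diffuse glow, and aggregates would hardly keep pace with nearly every growing tip and also appear where septa form. Finally the light reaches the camera, where the parent strain accounts for autofluorescence. What we leave behind is the thinly spread or fast-moving pool, which could hold many molecules while looking dim.

We can conclude that myosin-V concentrates at the growing hyphal apex, in a spot consistent with the Spitzenkörper, and is also present at forming septa. That fits a role in delivering secretory vesicles to sites of wall growth, although the images don't establish its cargo or the fraction at each site.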